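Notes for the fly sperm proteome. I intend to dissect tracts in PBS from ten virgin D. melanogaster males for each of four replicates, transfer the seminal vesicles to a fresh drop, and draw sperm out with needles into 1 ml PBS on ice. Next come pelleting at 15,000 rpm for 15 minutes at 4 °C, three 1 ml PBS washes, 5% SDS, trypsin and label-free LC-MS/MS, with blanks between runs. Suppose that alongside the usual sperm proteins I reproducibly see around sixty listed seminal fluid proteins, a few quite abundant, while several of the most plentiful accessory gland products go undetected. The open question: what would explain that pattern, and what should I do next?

If I follow a sperm through this preparation, it starts packed in the seminal vesicle of a virgin male, bathed in testis and vesicle secretions, and has never been mixed into an ejaculate. In the first drop, torn accessory glands may leak, but the vesicle wall still shields it. It comes out only in the fresh drop, then enters a millilitre of cold saline and spends roughly an hour being spun and washed.

Could it pick up seminal proteins by charge along the way? Its surface is large, and PBS won't remove everything that sticks. But its exposure is brief and follows a transfer that removes most leaked material, while physiological salt weakens casual ionic binding. To make several proteins abundant, carryover would have to be substantial, and I would then expect the most plentiful gland products to appear too. Their absence argues against that, provided they yield detectable peptides. Selective sticking could explain a few hits, but seems a poor explanation for sixty reproducible ones.

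I also wonder about fragments of vesicle wall pelleting with the sperm. They could contribute some proteins, though drawing the sperm out should keep this modest, and muscle and epithelial markers would reveal it. Being listed as a seminal fluid protein doesn't mean that a protein is made only in the accessory gland.

My likeliest reading is that many of these proteins really are in or on sperm before mating, having come from the germline, testis or seminal vesicle. I would next check their tissue expression and confirm that my method detects the missing products in an accessory gland sample. Then I would compare PBS, high-salt and mild detergent washes, expecting most to survive salt, although that alone wouldn't show where they bound. Staining or tagging a few abundant candidates in promptly fixed, unopened vesicles would establish that they are already with the sperm before release.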